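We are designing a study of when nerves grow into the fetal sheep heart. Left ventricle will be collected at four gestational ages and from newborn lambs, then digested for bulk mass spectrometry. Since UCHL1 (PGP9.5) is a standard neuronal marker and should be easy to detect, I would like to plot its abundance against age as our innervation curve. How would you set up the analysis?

A bulk digest mixes cell types just as a blot lysate does. In healthy mouse myocardium, about three quarters of UCHL1 belongs to cardiomyocytes. Fetal sheep myocytes conceivably contribute heavily too, in which case your curve could follow muscle development.

Fix a matched piece of each ventricle before digestion. At every age, co-stain sections for PGP9.5 and troponin T, keeping exposures identical and including an isotype control. Myocyte signal above background puts muscle protein in your measurement, and even levels below visibility can matter in aggregate.

For the developmental curve, begin by trying tyrosine hydroxylase and vesicular acetylcholine transporter staining to identify sympathetic and cholinergic fibers. Calculate fiber area outside myocytes divided by myocardial area in corresponding regions. Whole-image intensity would bring back the mixing problem. If the proteomics detects tyrosine hydroxylase, its level relative to total protein may be a useful companion, described as sympathetic marker abundance.

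Plot the UCHL1 values as total myocardial UCHL1, and date the arrival of nerves from the stained fibers.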